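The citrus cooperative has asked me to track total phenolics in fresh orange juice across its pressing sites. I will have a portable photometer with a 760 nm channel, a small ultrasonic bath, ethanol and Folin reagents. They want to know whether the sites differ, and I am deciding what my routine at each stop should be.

The blue colour comes from whatever reductants meet the reagent, probably including those still on pulp after sonication. If I clear the extract first, I might miss a fifth to a third, unevenly across sites. Packing a fast centrifuge would not rescue that. So I will shake the extract, react it cloudy for the full time, then syringe it through 0.22 μm nylon into the vial and read immediately, doing likewise for standards and blanks. I lack evidence for oranges, so I will compare both orders on split extracts at each site.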